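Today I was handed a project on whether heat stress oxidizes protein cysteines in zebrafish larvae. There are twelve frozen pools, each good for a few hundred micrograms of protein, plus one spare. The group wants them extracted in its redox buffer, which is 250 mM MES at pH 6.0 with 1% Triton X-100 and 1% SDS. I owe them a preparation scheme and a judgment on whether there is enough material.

A rushed answer would wrongly say that most protein will be lost in cleanup, and demand more larvae or a higher pH. I can see the temptation. I want SP3, which collects protein on magnetic carboxylate particles using ethanol, and its protocols generally specify neutral or alkaline samples. SDS also gives proteins the same charge as the particles.

But neither charge nor the solubility of folded proteins tells me much here. Even albumin is captured almost completely from this buffer, presumably because ethanol loosens SDS and clumps denatured chains while the MES dampens repulsion. My working figure is therefore at least 90% bound, and the pH stays put. The pools should suffice.

I will extract with 100 mM N-ethylmaleimide, except for total-thiol controls, then shear the DNA and hold everything at 55 °C for half an hour. The blocker can stay in for binding. I will take 200 µg in 200 µl and give it five minutes with 40 µl of beads at 50 µg/µl. Next comes 400 µl of absolute ethanol, making about 63%, with five minutes of shaking and two on the rack. I must keep that supernatant.

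After two washes in 80% ethanol, I will digest on the beads with 2 µg of trypsin and 2 µg of Lys-C in 50 mM HEPES, pH 7.7, then combine the digest with a second elution.

The support I know of is limited to albumin and mammalian material, so the spare pool goes first. Its supernatant concentration times 640 µl, divided by 200 µg, gives my unbound share. My standards need the same reagents and ethanol. Should that share clearly exceed 10–20%, I will look at background signal, ethanol content, bead mass and unsheared DNA before touching the buffer. I will also measure peptides, and getting only about 100 µg will not alarm me.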